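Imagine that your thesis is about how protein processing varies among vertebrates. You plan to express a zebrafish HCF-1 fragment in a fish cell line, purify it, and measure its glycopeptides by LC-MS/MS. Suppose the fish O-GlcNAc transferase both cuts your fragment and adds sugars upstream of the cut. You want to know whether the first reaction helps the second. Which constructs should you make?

Many of you will want to turn the cleavage-site glutamate into glutamine, because it seems such a small change. But consider what happens with a human single-repeat fragment overexpressed in HEK 293 cells. That substitution lowers upstream glycosylation, probably because the enzyme gets held at a site it cannot cut. Stop cleavage by disrupting docking, and glycosylation stays almost normal. The small change gives you the wrong answer.

That is knowledge about the human enzyme, so for your fish project it is a reason to check. Here is how you do it.

Start with peptide coverage. If you need extra lysines to get tryptic peptides, add them to every construct, and show that they leave cleavage and overall glycosylation alone.

Then build wild type, the glutamate substitution, a docking mutant that keeps the glutamate, and a deletion of the entire recognition sequence. In the human repeat, you disrupt docking by changing threonines 17, 19, 21 and 22 to alanine, so use an alignment to choose your candidates. Express everything at matched levels, in replicate, and confirm that the mutants stay uncut.

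Next, run each mutant, the wild-type precursor and the cleaved product separately. Take the same upstream peptide each time, add up the signals of all its forms, including the one with no sugar, and divide each glycoform by that total.

Now, how do you read it? A drop only in the glutamate mutant is an artifact of that mutation. A drop in the docking mutant too needs more work. The human upstream region recruits the enzyme on its own, but yours might depend on the docking site, and you would have to separate lost recruitment from lost cleavage before concluding anything.

So make all four constructs, and unless the docking mutant also loses sugar, use it as your control, with the deletion to back it up.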